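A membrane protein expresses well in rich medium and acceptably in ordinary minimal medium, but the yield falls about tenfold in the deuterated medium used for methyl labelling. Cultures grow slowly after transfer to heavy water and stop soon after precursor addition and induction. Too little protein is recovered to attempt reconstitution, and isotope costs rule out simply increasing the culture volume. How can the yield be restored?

Poor adaptation to D2O is likeliest, compounded by induction stress. Split a 20 mL deuterated culture into precursor only, inducer only, both and neither to see what stops growth.

- If all struggle, adapt fresh transformants through 50, 75 and 100% D2O, keeping cells exponential and inoculating at OD600 0.1 to 0.2. Select good expressers, aerate well, and add vitamins and trace metals.
- If induction stalls them, induce at OD600 0.8 with 0.1 to 0.2 mM IPTG at 20 to 25 °C overnight. Supply 3 to 4 g/L deuterated glucose.
- If precursors do, check stock pH and dose, normally 60 mg/L ketobutyrate and 100 mg/L ketoisovalerate an hour before induction.

Failing that, add 1 g/L deuterated algal extract and check methyl incorporation, or transfer unlabelled cells into a quarter volume of deuterated medium, accepting some residual protonation.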